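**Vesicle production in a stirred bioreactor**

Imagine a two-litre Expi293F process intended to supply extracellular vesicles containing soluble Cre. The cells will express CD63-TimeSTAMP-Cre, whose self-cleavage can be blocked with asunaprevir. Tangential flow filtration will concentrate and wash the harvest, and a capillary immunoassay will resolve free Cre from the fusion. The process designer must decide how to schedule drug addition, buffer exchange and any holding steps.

Most designers would first try dosing the reactor with asunaprevir, filtering it out and holding the product warm. That yields almost entirely tethered Cre, because these vesicles release no more after purification, even over several days. Cells grown without the inhibitor produce vesicles that already contain free Cre.

Where the construct can be changed, use the Synechocystis DnaB mini-intein (C1A, S155D), which loads more free Cre still. With either linker, run the whole process drug-free, harvest roughly 48 hours after transfection and send the product for analysis without a warm hold.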